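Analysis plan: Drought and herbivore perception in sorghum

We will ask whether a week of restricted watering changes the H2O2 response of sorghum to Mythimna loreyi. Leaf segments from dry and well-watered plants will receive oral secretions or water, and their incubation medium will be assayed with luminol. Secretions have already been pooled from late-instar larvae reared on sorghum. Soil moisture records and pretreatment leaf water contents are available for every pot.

The primary analysis will use only secretions dialyzed against cold water at a 3.5 kDa cut-off. Untreated material from this insect inhibits luminol emission even at 1:500 and can erase the apparent burst in rice, so a flat sorghum trace would be uninterpretable. We will not rely on heating, which is unlikely to remove the inhibitor, or on dilution, which reduces elicitation.

Because the evidence is limited to rice, our pool must first pass a tissue-free check. Water, crude secretions and retained fraction will be read at working strength after five minutes with or without 2 µM H2O2. Recovery equals the sample's spike-induced increment divided by water's. Values well below one after dialysis will prompt further dialysis and standards prepared in that fraction. We will then verify activity on sorghum.

Rested segments will receive the retained fraction at 1:100, adjusted for volume gained. The outcome is calibrated H2O2 at one, three and five hours minus its initial value. We will compare secretion-minus-water differences between watering regimes, with pots as replicates. Inferences will exclude small, dialyzable elicitors.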